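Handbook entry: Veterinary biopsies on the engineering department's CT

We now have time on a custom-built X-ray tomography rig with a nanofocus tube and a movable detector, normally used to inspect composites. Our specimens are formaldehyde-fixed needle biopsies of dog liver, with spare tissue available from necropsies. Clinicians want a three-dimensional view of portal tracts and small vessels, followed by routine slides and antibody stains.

1. Try spare liver in unstained paraffin first, combining a thin core, a prolonged scan, drift correction and phase retrieval. Settings for composites may miss faint tissue boundaries, whereas these measures can reveal cells.
2. Check the images against that core's histology. Performance is inconsistent across labs, and liver is demanding.
3. Switch to freeze-drying only if contrast is insufficient. Air gives about three times the density step that wax does, without stain.
4. Acidify fixed tissue with acetic acid, then rinse in phosphate-buffered saline and ultrapure water. The last rinse removes salts.
5. Dehydrate in ethanol, snap-freeze and lyophilise in a solvent-tolerant machine. Stop when mass stabilises, as this indicates dryness.
6. Scan the piece secured in a dry, capped, thin-walled tube, which prevents movement and moisture uptake.
7. Record dimensions before and after drying. Architecture mostly holds, but volume can drop to roughly 30% and length to two-thirds.
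8. Rehydrate and embed in paraffin for H&E and immunostaining. Include conventionally processed controls, because validation is sparse and may not extend to dogs or your antibodies.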